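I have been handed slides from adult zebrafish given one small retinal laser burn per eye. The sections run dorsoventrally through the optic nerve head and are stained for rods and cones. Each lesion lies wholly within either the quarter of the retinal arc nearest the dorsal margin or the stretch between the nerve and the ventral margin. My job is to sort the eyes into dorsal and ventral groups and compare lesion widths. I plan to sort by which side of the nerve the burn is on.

Could that rule put an eye in the wrong group? The zebrafish nerve head sits in the ventral half, so some retina is dorsal to the nerve while still ventral to the midpoint of the arc. Diffuse bright light can put much of its rod damage in exactly that strip. With such slides I would have to trace from margin to margin and divide the length by two, or risk getting the direction backwards.

None of my burns touches that strip, though. Anything in the most dorsal quarter is dorsal to both landmarks, and anything ventral to the nerve is ventral to both. Finding the exact midpoint would leave every label unchanged, so I will sort by the nerve as planned.

Then I will mark both edges of each burn, using the same criteria throughout, and measure the distance between them along the photoreceptor layer. Rods and cones will get separate columns. I will compare widths between the two locations with the fish as my unit of replication.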